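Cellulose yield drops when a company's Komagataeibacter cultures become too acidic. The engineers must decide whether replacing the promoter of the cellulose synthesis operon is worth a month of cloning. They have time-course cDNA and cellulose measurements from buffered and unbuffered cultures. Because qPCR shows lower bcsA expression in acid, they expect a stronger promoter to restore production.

Each gene's RNA level is roughly its transcription rate divided by its decay constant. Acid can alter either term differently along an operon, so lower bcsA does not imply that its neighbors fell. The cloning proposal assumes they did.

Assay every gene at each time, calculate buffered ΔCq minus unbuffered ΔCq (ΔCq being target minus mean reference Cq), and compare these log2 changes with cellulose per cell. A shared decline supports trying the promoter. If acid shifts the Cq gaps between genes, first investigate those that track cellulose.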